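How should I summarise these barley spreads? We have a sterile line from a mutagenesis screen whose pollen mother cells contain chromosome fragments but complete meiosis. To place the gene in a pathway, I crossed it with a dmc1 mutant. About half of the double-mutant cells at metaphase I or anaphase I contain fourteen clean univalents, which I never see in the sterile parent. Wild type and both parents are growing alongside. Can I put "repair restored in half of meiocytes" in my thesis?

Univalents appear when homologues fail to become linked by crossovers. Each consists of two sister chromatids held together by cohesion, and the stain shows only their combined outline. A chromatid with an unrepaired break can therefore look continuous, probably because its pieces are tethered to its sister. Centromeric cohesion lasts until anaphase II, so your "half" may greatly overstate repair.

The most useful thing you can do is go back for older anthers. Aim for at least 50 or so cells in anaphase II or early telophase II from each genotype, spread over several plants, and base your verdict on them. Do not top up that sample with metaphase II cells, whose sisters remain connected.

In wild type, both parents and the double, note the number of fragments and bridges in every cell. Assign severity grades as well, since partial repair can be missed when almost every cell has some damage. Keep separate metaphase I and anaphase I tallies of univalents, tangles, bridges and fragments. Nine whole chromosomes going one way and five the other is just missegregation.

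Next, work out fragmented cells / total cells for each stage in each plant. With the plant as your replicate, compare the double against both parents. Suspect hidden breaks if its fraction climbs between divisions more than that of dmc1 does. Then count grains per spike. A fully rescued double should come close to dmc1, provided dmc1 sets enough grain to make the comparison useful.

Write "repair restored" only if the late cells are about as clean as dmc1 and a prophase marker confirms that breaks were made. If almost all are fragmented, write "milder phenotype, repair still defective", allowing that some breaks may have healed. Additionally disabling RAD51 or XRCC3 would show whether the improvement depends on recombination.

Evidence for this masking is limited, and late breakage of unresolved links could contribute. Your own stage counts will show how large the gap is in barley.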